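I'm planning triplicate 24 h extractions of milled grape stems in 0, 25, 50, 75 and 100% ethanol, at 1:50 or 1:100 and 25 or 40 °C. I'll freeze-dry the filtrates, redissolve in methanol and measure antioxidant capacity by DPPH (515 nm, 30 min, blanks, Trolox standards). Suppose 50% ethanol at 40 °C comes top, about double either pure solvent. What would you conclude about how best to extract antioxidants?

Let's start with what we are pulling out of the stems, which is mostly proanthocyanidins and catechins, with some flavonols, stilbenes and phenolic acids. Water swells the tissue, while ethanol dissolves these phenolics and loosens their binding to cell walls and proteins. We therefore expect a mixture to beat either pure solvent, and mild warmth to help.

We might worry that DPPH is choosing the winner, since different radicals and oxidants weight compounds differently. For that to overturn a twofold lead, the water or ethanol extract would need a large pool of antioxidants that DPPH largely misses. But the dominant stem phenolics carry catechol and galloyl groups that respond well in DPPH, ABTS and FRAP alike, and we are mainly changing how much of that family we recover. Another assay would give different Trolox equivalents and might swap close neighbours, but it is unlikely to put a pure solvent on top.

We should also consider the drying and redissolving. Methanol may leave behind polysaccharides and some associated tannin, particularly from the water extract. It would have to lose about half of that extract's activity to create the gap, which is unlikely when these phenolics are generally so soluble in methanol. The step also usefully puts every sample in the same solvent for the reaction.

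So we can conclude that roughly 50% ethanol at 40 °C is the best of the tested conditions for extracting antioxidants from these stems, giving about twice the radical-scavenging capacity of either pure solvent. We should express that per gram of dry stem, accounting for the extraction volumes, so that it describes recovery. Our spacing places the optimum somewhere around the middle of the ethanol range, and we would choose 1:50 to save solvent unless 1:100 recovers appreciably more.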